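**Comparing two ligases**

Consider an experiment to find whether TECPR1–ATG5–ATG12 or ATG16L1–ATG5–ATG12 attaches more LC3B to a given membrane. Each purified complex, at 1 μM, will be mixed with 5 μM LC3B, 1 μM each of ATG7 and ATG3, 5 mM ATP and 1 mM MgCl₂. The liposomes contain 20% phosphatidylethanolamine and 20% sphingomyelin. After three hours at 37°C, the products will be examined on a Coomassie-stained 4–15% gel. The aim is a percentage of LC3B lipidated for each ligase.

The fast band from a whole TECPR1 reaction contains two products. One is lipidated LC3B-II. The other is a soluble form of LC3B that requires ATG7 and ATP but neither ATG3 nor liposomes. Scoring both as LC3B-II credits the ligase with too much activity, and even an inactive preparation can appear to work. Whether this matters in ATG16L1-driven reactions is not established, so the error cannot be assumed to cancel. Process both ligases alike, separating the products by their association with membranes.

1. For each ligase, assemble a complete reaction, one lacking ATG3 and one lacking ATP. The no-ATG3 control is essential, as it prevents lipidation while preserving the soluble product. Leaving out ATP removes both products and gives a clean lane whether or not they overlap.
2. At three hours, and before adding any detergent or sample buffer, pellet the liposomes. A suitable spin is 68,000 rpm for 15 minutes in a TLA100.1 rotor.
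3. Draw off all the supernatant and keep it. It contains LC3B-I and the soluble fast form, whereas LC3B-II is in the pellet. Liposomes that stay suspended lower the result, so try a longer spin or flotation if they sediment poorly.
4. Make the pellet and supernatant up to the same final volume in sample buffer. Load equal volumes, so that the lanes represent equal shares of the reaction, and stain with Coomassie.
5. Measure the bands and calculate **% lipidated = 100 × fast pellet band / sum of all LC3B bands in pellet and supernatant**. The fast band in the supernatant enters only the denominator.
6. Subtract the percentage for the matching no-ATG3 control, since protein can reach the pellet without being lipidated.

Compare the two ligases using these corrected percentages from replicate reactions.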